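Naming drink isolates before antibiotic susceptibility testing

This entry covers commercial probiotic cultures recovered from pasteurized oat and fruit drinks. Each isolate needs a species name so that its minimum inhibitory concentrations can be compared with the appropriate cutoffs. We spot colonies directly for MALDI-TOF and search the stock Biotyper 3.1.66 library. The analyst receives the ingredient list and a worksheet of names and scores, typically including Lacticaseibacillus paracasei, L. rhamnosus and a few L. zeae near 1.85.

Handle L. zeae at 1.700–1.999 as suspected L. rhamnosus, and confirm it before choosing cutoffs. Substituting its nearest relative, L. casei, will usually be wrong. Although the library holds thirteen L. rhamnosus spectra and only one for L. casei, a well-represented species can still miss its own entries.

1. Read each name with its score and runners-up. Calls of L. rhamnosus and L. paracasei are generally dependable, whereas L. casei calls can conceal L. rhamnosus even slightly above 2.0. A near tie of L. casei and L. zeae around 2.2 tentatively favors L. casei.
2. Repeat weak spots with 70% formic acid, because this may improve the spectra.
3. Run L. rhamnosus PCR first on the weak L. zeae isolates, since it is the likeliest to settle them. Choose primers known to exclude L. zeae and L. casei. Include both species and L. paracasei as negative controls to reveal cross-reaction, with L. rhamnosus as the positive.
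4. After a negative, check that the DNA amplifies, since a failed extract proves nothing. Proceed to L. casei and L. paracasei assays, then housekeeping gene or genome sequencing.
5. Verify positives independently before renaming. Sequencing 16S can support L. rhamnosus but resolves L. casei and L. zeae poorly.
6. Consult the ingredients. Declared L. rhamnosus strengthens the assignment, while declared L. casei is often L. paracasei.
7. If a declared species remains missing, pick ln(0.05)/ln(1−p) random colonies for 95% detection at colony fraction p. Test pooled growth and the drink by PCR too. A positive confined to the drink suggests scarce or nonculturable cells.

The evidence comes from supplements in a single laboratory, so log your PCR outcomes to check that it holds for drinks. Do not assume it applies to updated or in-house libraries, full extraction, or raw milk, where real L. zeae is plausible.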